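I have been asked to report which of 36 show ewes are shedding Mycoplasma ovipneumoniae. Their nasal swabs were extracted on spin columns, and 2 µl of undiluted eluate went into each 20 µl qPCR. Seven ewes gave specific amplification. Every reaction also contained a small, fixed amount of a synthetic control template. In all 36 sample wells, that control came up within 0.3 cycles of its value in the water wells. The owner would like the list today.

Before I sign this off, is there any reason to distrust the 29 negatives? Sheep nasal swabs carry mucus, debris and host DNA, and a column does not always yield an extract that amplifies well. When an extract delays the reaction by more than about 3.3 cycles, a tenfold dilution can gain more than it loses, and weak positives that were invisible can appear. In that situation I would expect a control template in the same well to come up late or fail.

Here the control ran on time in every sample well, including all the negatives, and it shared the tube with the full volume of undiluted extract. These reactions are not meaningfully inhibited. Diluting would simply push the target back about 3.3 cycles and might lose the weakest of my seven.

I will use the undiluted results as they stand and report seven of 36 ewes with detectable nasal shedding. The owner asked about shedding, so that answers the question. I will add my usual sentence that a negative nasal swab does not exclude carriage.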